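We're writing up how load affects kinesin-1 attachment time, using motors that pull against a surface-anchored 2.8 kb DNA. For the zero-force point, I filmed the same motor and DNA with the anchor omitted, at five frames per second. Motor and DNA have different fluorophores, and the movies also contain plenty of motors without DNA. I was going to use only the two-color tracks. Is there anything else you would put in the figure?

Add the bare-motor duration. Despite negligible drag, free DNA may inflate your zero-force point by roughly 35-50%. Its slow diffusion probably allows detached motors to rebind unseen, joining consecutive runs. Under tension, detachments instead show as backward slips when large enough to resolve, so the two conditions count endings differently.

Fit your DNA-free and two-color tracks separately with the same minimum duration, bootstrap the ratio of means, and plot both values. Do not rescale the loaded data. The size and mechanism remain tentative, so test whether shorter DNA reduces the ratio.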